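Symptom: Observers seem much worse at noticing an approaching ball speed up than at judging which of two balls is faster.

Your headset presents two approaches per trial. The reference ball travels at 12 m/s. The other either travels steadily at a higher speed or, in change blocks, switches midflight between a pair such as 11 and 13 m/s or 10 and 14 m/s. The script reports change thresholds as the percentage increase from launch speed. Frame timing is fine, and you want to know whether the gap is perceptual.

Likely cause: The script can create such a gap by itself. It calls a switch from 10 to 14 a 40% increase, yet that ball finishes only about 17% faster than the reference. Anyone comparing final speeds is working with the smaller figure. Counting the entire switch doubles their threshold, and using launch speed as the denominator adds the rest.

Fix:

1. Relabel change trials as (final speed − 12)/12 and steady trials as (test speed − 12)/12. Keep both in world speed, without substituting retinal expansion rates in either.
2. Refit, and extract thresholds at the same percentage correct.
3. Calculate each observer's change-to-steady threshold ratio and its confidence interval. Expect about 1 from comparing final speeds, or about 0.7 from comparing the changes within each flight, assuming equal, independent noise.
4. Retain the entire switch as a labelled secondary measure.

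If the gap persists: A ratio reliably above 1 needs another explanation. Check whether steady blocks offer extra cues by adding equal-speed trials in which one ball flies longer and farther. Test choices against 50% with a binomial test. Favouring that ball suggests reliance on distance, while avoiding it suggests reliance on duration.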